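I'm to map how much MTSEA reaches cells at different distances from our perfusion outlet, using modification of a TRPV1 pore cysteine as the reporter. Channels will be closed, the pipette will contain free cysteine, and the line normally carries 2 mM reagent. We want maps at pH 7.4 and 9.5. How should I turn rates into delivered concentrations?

Reagent crossing the membrane and attacking from inside is the obvious objection, but the pipette cysteine should scavenge it. What bothers me is using an abundantly supplied process as a gauge of supply. Shortages won't show until the reserve is gone. In vascular muscle, inhibiting cyclic AMP signalling can reduce protein phosphorylation without weakening the maximal calcium response, probably because a little active kinase is enough.

My rates could be equally forgiving, making poor delivery look nearly uniform.

At one TRPV1 site, millimolar modification is almost at top speed, seemingly limited by a slow conformational change. A tenfold shortfall slows it only about twofold, and I can't assume that added thiolate speeds it. I'll therefore calibrate our site right at the outlet, with 2 and 0.1 mM at each pH, fitting τ = τmin(1 + K/C) for each species with τmin free. Then I'll map with the active species below K, its half-maximal concentration, and convert time constants using that fit.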